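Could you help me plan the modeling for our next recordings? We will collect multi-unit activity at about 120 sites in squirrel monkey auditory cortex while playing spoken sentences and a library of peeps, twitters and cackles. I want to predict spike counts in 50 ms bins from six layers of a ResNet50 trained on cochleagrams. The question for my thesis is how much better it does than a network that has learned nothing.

The monkey calls in your playlist make the choice of untrained network especially important. With this architecture and preparation, shuffled trained weights predict worse than re-initialized ones, and much worse for vocalizations. A shuffled control would therefore overstate your training effect, although the mechanism is unsettled.

1. Construct the ResNet50 afresh with its default initialization, using several seeds as a precaution. Load no trained weights, biases or normalization statistics, and leave the fixed preprocessing unchanged.
2. Fit the same cross-validated, time-lagged ridge regression to all six layers of the trained and fresh networks.
3. Fit it to a strong spectrogram too. Use a cochleagram with 211 filters from 50 to 8000 Hz and 87.5% overlap, downsampled to 20 Hz to match your bins. Early untrained layers often score about as well as this model.
4. At each layer, subtract the mean fresh-network score from the trained score, treating sentences and calls separately.

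Put those differences in your thesis as the benefit of training, with the cochleagram scores beside them.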